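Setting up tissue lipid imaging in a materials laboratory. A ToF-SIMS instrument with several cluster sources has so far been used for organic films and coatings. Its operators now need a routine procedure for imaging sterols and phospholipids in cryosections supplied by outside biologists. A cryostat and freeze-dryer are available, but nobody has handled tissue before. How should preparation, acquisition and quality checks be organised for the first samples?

Start with freeze-dried sections of one practice tissue, such as mouse brain, and fix the procedure on that before accepting study samples. Keep the block as your reference for every session.

- Ask for unfixed, snap-frozen tissue shipped on dry ice, with biosafety clearance. Avoid OCT embedding, which suppresses lipids, and use carboxymethylcellulose or gelatin if support is needed.
- Get a histologist to teach the cutting. Take 10 to 12 µm sections at about -20 °C, thaw-mount on clean ITO glass or silicon and refreeze immediately. Save neighbours for staining.
- Store slides sealed at -80 °C, transfer them cold to the freeze-dryer and dry for a few hours or overnight. Warm them before venting and analyse that day. Keep silicones away, and skip solvent washes.
- Compare your beams on adjacent sections at matched dose in each polarity, since rankings on films may not carry over. Gas clusters favour intact phospholipids, while C60 or bismuth clusters give finer detail. Start with water clusters if fitted, as they improve yields of both phospholipids and cholesterol. In single-pass positive mode, 40 keV C60 can give more cholesterol signal than the gentler Ar/CO2 clusters. Ar/CO2 can leave grey matter nearly blank, as can C60 on some setups, so judge cholesterol in grey matter as well as white.
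- Begin with 10 to 20 µm pixels and about 1e12 ions/cm² per polarity, using charge compensation as needed. In positive mode, follow cholesterol at m/z 369.35, phosphocholine at 184.07 and PC 34:1 at 760.59. In negative mode, use cholesterol at 385.35 (weak in grey matter without water clusters) and PI 38:4 at 885.55.
- Each session, check mass calibration, focus, a lipid standard and a blank substrate, and measure current before and after imaging. Peaks at 73.05 and 147.07 flag siloxane, while a series spaced by 44.03 suggests OCT.

The main trap is cholesterol migrating to the surface in vacuum at room temperature. Standardise the time before analysis, and use frozen-hydrated sections below about -100 °C when its exact location matters.

For comparisons, randomise run order, treat animals as the replicates and inspect raw images before normalising. Ion yield varies between tissue types, so report relative signals and confirm important differences by LC-MS.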